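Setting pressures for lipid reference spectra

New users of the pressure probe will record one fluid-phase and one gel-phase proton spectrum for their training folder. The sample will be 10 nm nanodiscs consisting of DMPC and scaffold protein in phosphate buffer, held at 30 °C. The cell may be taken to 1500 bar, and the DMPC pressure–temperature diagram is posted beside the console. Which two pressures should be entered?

1. Read the gelation midpoint directly from the posted diagram, which gives roughly 300 bar at 30 °C. The diagram can mislead when a protein embedded in the bilayer delays gelation. These discs contain only lipid and their scaffold belt, and empty DMPC discs of this size follow the pure-lipid value.

2. Enter 1 bar for the fluid spectrum. At 30 °C and ambient pressure, DMPC is above its melting temperature and its chains give strong signals.

3. Enter 1000 bar for the gel spectrum. This is well beyond the midpoint and comfortably below the limit of the cell.

4. Wait 15 minutes after changing the pressure, so that the sample has settled before acquisition.

5. Keep the acquisition and processing settings the same for both spectra, so that their intensities can be compared. Expect much weaker acyl-chain peaks at the higher pressure, where chain motion is restricted.

6. File the 1 bar spectrum as the fluid reference and the 1000 bar spectrum as the gel reference.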